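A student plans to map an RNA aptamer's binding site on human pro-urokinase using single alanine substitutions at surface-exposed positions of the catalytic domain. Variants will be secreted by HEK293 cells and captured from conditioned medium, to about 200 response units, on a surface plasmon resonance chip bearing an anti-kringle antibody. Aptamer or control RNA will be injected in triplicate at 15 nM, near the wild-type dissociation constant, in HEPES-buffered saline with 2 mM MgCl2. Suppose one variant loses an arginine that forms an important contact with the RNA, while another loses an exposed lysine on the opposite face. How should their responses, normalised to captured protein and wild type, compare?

Injecting near the dissociation constant makes the response sensitive to affinity, because wild-type protein is about half occupied at equilibrium. For an RNA of roughly 15–25 kDa binding a protein of about 50 kDa, 200 captured response units should give roughly 30–50 units, enough to resolve a substantial loss. Capture through the kringle should be unaffected by catalytic-domain substitutions, and normalisation corrects for differences in loading.

One concern is that a substitution could unfold the catalytic domain and mimic loss of a contact, which kringle capture would not reveal. For the lysine variant to mislead in this way, much of the captured protein would have to be misfolded. That is unlikely after replacing one exposed side chain in a disulfide-stabilised domain, particularly as secretion tends to filter out badly folded protein. For any unexpected isolated hit, normal activity after plasmin activation would be a useful check.

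Removing a lysine also reduces the positive charge attracting the RNA. At physiological ionic strength, however, the screening length is roughly 0.8 nm, while the opposite face is several nanometres away. Halving the response would require a threefold rise in the dissociation constant, far more than one distant charge is likely to cause.

By contrast, losing an important arginine contact could plausibly cost roughly 1–2 kcal/mol or more, weakening binding about five- to thirtyfold. If the dissociation constant rises by a factor f, the equilibrium response relative to wild type is 2/(1 + f), giving about 0.33 and 0.06 for those cases.

The arginine variant should therefore show a clearly reduced response, roughly a third of wild type or less and possibly near background, probably with faster dissociation. The opposite-face lysine variant should remain close to 1, and control RNA should give little signal with either. The comparison should correctly distinguish the contact residue from the distant one.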